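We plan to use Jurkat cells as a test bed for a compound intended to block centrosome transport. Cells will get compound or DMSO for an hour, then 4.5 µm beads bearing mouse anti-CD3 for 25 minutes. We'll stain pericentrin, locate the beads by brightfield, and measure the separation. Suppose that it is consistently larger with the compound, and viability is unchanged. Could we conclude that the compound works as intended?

A separation has two ends, and you would be crediting the whole change to one of them. If living cells can shift both, a treatment that stops either movement will widen the gap.

You are thinking of the centrosome, but the bead can move too: Jurkat cells can efficiently engulf anti-CD3 beads of that size. Short distances in DMSO may partly reflect beads drawn into the cytoplasm. A compound that merely hindered engulfment would leave them outside, potentially farther away, and you could pursue it as a transport inhibitor when it was nothing of the kind. It might really block transport, but these images couldn't show that. You could report only reduced centrosome–bead proximity, naming altered engulfment as an alternative explanation.

To make the stronger claim, run the Jurkat assay on a flat surface. Give the cells 1 µg/ml mouse anti-CD3 for 20 minutes on ice, then 15 minutes at 37°C on glass coated with 25 µg/ml anti-mouse IgG, keeping the compound present. Fix, add phalloidin to your stain, and take z-stacks of at least 70 cells per treatment. Compare the fractions with a centered centrosome at the glass, and report centrosome height over cell height as well, because the compound may change how far cells flatten.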